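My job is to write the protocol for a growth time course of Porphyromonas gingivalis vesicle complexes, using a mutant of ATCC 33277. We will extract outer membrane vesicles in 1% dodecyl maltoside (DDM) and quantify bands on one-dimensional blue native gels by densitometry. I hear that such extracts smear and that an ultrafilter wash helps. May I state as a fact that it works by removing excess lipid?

The usual first move would be to write "washed to remove interfering lipid" and point to a sharper lane as proof. I cannot draw that inference. Lipid removal is possible, but the wash might instead work by altering the balance of detergent and dye, or by removing salts and small proteins. A sharper lane would not distinguish these.

I can be firm about the effect. These vesicle extracts smear on direct loading, and one wash improves resolution considerably in our background. Densitometry needs distinct bands, so I will wash every time point identically, remeasure protein and check the filtrates for our targets.

My protocol will read: "Cold extracts will be diluted tenfold in native sample buffer containing 0.5% DDM and concentrated once to their initial volume on a 100 kDa ultrafilter before Coomassie G-250 is added. This treatment improves resolution, possibly through removal of excess lipid."

I will state the benefit as fact and keep "possibly" in the explanation.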